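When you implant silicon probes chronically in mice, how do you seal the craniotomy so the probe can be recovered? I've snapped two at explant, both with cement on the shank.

Cover the craniotomy with soft silicone gel, such as Dura-Gel, and keep cement off the probe entirely. Mount it on a recoverable microdrive or holder, so only a disposable base is cemented.

Build a low cement well before opening the skull, and let it cure. After insertion, fill it with gel and let that set, then coat any exposed shank with sterile petroleum jelly. Use thick cement for the base, since runny cement wicks up shanks. Warm bone wax and mineral oil also makes a good seal, but avoid Kwik-Sil around the shank, as it can grip.

At explant, with the mouse anaesthetised in the stereotax, soak any crust with warm saline, grip the holder before releasing it, and withdraw slowly along the insertion axis. Rehearse with a broken probe.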